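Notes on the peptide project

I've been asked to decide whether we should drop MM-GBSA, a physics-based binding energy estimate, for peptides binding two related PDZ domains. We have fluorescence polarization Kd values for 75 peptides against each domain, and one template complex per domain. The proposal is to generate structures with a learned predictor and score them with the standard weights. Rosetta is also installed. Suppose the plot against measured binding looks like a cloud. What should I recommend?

A cloud would tell me that this score fails on this predictor's structures. I would still need to know how it does on someone else's.

For variants of the antibody VRC01 with two related antigens, the model builder affects several fixed-weight scores, MM-GBSA among them. FoldX's correlation there is around twice as high with Rosetta as with Modeller. Carrying that over to peptides or learned predictors would be a guess, so I won't presume a winner. But if my system shares that sensitivity, I could throw away a usable score because of the coordinates I fed it. I need a second builder before I give a verdict.

First I'll lock away 20 peptides, making sure the remaining 55 run from weak to tight. Going much below 50 could conceal even a big difference.

Next I'll generate ten models per complex with the predictor and ten with Rosetta. Both get the same template, and all models get the same minimization and MM-GBSA preparation. Otherwise I couldn't attribute a difference to the building step.

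I'll average the scores for each complex and correlate them with ΔG = RT ln Kd. Plotting that correlation as I include more models will show whether ten suffice. If the curve is still heading upward, I'll make twenty.

Each domain gets its own plot before I combine anything. If one domain's scores are all shifted, pooling could flatten or invert two real trends.

Then I'll draw peptides with replacement a few thousand times, using the same draw for both builders, and get a confidence interval for the difference in correlation. That shows whether a couple of extreme binders are carrying the result.

If the interval is too broad to interpret, I'll request more measured peptides. If it sits tightly around zero, I'll keep the cheaper builder and replace MM-GBSA only if both correlations are poor. If one builder is clearly ahead, I'll confirm it with MM-GBSA on the locked-away peptides and recommend the two as a unit.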